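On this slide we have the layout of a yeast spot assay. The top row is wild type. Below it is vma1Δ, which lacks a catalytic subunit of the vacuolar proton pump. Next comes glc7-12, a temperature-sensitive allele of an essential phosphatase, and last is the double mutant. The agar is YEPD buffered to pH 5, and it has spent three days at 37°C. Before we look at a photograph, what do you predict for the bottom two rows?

Many of you will say that both are blank, since the phosphatase is essential. But expect row three to grow, and row four to grow very poorly. The agar we chose to support vma mutants also suppresses glc7-12. It even suppresses rsp5-1, which affects a quite different enzyme. We don't know why, and the evidence stops at those two alleles. So confirm that your conditional strain fails at 37°C on unbuffered YEPD, then compare the double mutant with its parents on the buffered plate. Its shortfall there reveals the interaction.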